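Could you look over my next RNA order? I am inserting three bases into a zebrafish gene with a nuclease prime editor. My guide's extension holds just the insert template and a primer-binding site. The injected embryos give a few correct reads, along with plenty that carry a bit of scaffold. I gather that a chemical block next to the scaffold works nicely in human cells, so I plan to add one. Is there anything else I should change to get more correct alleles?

Spend the order on a pegRNA with about 13 nt of homology template between scaffold and insert template, complementary to the PAM-containing strand just downstream of the cut. That should give several times your present number of exact insertions. An abasic block curbs scaffold copying, but in embryos it does not detectably replace those alleles with correct ones. Your edits would look cleaner while usable alleles stayed about as rare. Few sites have been tested, so sequence roughly ten embryos per guide and compare exact reads as a fraction of all reads.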